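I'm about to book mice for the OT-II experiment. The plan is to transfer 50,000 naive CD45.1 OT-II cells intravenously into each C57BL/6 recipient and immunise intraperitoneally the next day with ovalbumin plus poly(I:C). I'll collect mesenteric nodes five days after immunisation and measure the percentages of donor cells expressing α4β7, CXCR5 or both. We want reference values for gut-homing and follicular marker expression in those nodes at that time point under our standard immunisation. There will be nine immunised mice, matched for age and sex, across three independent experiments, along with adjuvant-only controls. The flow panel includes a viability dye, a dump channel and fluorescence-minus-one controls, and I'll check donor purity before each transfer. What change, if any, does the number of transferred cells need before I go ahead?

A transfer of 50,000 cells should leave you with several thousand OT-II precursors per mouse, assuming roughly a tenth engraft. That is well above the endogenous frequency for this epitope, so the main thing to weigh is competition for antigen and dendritic cells, which can alter division and differentiation, including α4β7 and CXCR5 expression. It would matter if you meant these percentages to stand for a natural polyclonal response. You want reference values for OT-II cells under your own standard conditions, though, and the input number is one of those conditions. It is also modest compared with transfers of a million or so, where I would expect much stronger competition.

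The opposite risk is recovering too few cells to measure the double-positive fraction. Intraperitoneal antigen should reach the mesenteric nodes, and five days with poly(I:C) allows substantial expansion, so I expect usable numbers from immunised mice. Cutting the transfer to a few thousand would bring you closer to natural frequencies, but would probably make your smallest subset much noisier. The adjuvant-only mice will yield few donor cells, as expected without antigen, but they can still show that expansion depends on ovalbumin, and your reference values come from the immunised group.

Rare donor gates can also be contaminated by dead cells or host events. CD45.1 together with your viability dye and dump channel addresses that, while the fluorescence-minus-one controls help place the boundaries for the two markers. Differences between donor preparations are covered by your purity checks and three independent experiments. Some α4β7-positive cells may already have left for the gut by day five, but that doesn't undermine a measurement defined as what is in those nodes on that day.

I am fairly confident that the number suits your purpose and needs no change. Keep it at 50,000 cells per recipient and book the mice.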